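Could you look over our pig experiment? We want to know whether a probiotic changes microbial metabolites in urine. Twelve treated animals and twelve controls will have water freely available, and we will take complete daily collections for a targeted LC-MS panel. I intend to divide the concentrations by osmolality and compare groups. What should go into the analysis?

Start with raw concentrations, because a reading that ignores dilution will look falsely high after division in whichever group has thinner urine. To see whether that applies to your pigs, compare group osmolalities, inspect the smallest peaks, and make log-log plots of concentration against osmolality. Run serially diluted pooled urine with blanks as well. If an analyte is quantifiable and its slope is about one, divide. If it is broadly unreliable, or flat in both the animals and the dilutions, try excluding it. If it is flat only in the animals, a real increase may be offsetting dilution, so examine concentration times daily volume before ruling on it.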